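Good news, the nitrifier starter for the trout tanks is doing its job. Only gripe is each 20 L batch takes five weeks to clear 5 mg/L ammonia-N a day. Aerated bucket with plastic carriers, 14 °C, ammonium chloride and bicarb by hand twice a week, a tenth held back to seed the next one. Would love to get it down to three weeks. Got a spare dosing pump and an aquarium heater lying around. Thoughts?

I'd hold back a third instead of a tenth, carriers included, and put the dosing pump to work. Growing tenfold in five weeks implies a doubling time of around ten days, so a third should reach your target in under three weeks at 14 °C. You harvest less per batch but more per week.

The pump prevents starvation between feeds. At full rate, 20 L needs about 0.38 g ammonium chloride and 1.2 g sodium bicarbonate daily. Start at a third of that and ramp up, keeping ammonia-N around 1 to 3 mg/L and pH at 7.5 to 8. Ease off if nitrite-N passes about 5 mg/L. If there's no phosphorus source, add about 0.1 g monopotassium phosphate per batch.

I'd leave the heater out at first. Warmth would speed things up, but reseeding warm batch after warm batch can select away from the cold-adapted community that is working in your trout tanks. If you still need it, keep the seed bucket at 14 °C and warm only the production batch to 18 to 20 °C, returning it to tank temperature for the last few days.

Before using any batch, check that it clears 5 mg/L ammonia-N in 24 hours at tank temperature with next to no nitrite left, since the nitrite oxidizers often lag.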